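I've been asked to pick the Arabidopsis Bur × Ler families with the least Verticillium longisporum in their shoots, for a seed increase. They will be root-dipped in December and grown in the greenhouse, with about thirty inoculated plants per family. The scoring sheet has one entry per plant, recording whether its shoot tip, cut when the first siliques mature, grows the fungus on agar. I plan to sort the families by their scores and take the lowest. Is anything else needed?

The usual approach is to sort on a disease score and take the best families, and its flaw appears when that score is stunting. In this cross, during winter or spring, families with more fungus tend to lose less height. Slow families are both more stunted and less colonised, which seems the most likely explanation. If I were choosing by height, I would have to add a colonisation assay, record maturity and examine how the three relate.

But my sheet records fungal outgrowth from shoot tips. That is colonisation itself, the very trait I've been asked to rank. No height stands in for it anywhere, so the reversed relationship has no way into my list. Nor am I being asked why the families differ, only which carry least. I can use the ordinary procedure.

First, I'll randomise the families across the bench and give them all the same root dip, so that position and handling don't favour any of them.

Second, I'll cut each shoot tip at the stated stage, when the first siliques mature. Slow families will reach that point later, so sampling will be spread over several dates.

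Third, I'll plate and incubate all tips in the same way, and score each as positive or negative for Verticillium after the same interval. A few tips from uninoculated plants will show up any contamination.

Fourth, I'll divide the number of positive tips by the number plated for each family and multiply by 100. I'll keep the counts beside the percentages, because with thirty plants a difference of one or two tips means little.

Last, I'll sort from low to high, treating near ties as ties. If a family near the top of my list looks badly stunted, it keeps its place, since its plates answer the question. The families with the lowest percentages go forward for seed.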